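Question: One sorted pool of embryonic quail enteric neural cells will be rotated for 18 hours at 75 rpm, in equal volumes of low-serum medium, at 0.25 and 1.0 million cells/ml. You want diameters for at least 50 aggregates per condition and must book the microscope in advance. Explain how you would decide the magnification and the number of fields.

Model answer: Unequal neuron content would ordinarily be a concern, but both conditions come from one pool.

The imaging plan depends on how a fourfold change in concentration is divided between object size and object number. When growing clusters compete for limited material and seldom fuse, starting more of them can leave each one smaller, even if they have a built-in upper limit.

Here free cells are the material, and a weakly adhesive outer layer of crest cells restricts growth. Whether competition explains the response to density is unproven, but the dense culture should give smaller aggregates. A booking based on equal sizes and a fourfold difference in count risks too little magnification for that culture and too few fields for the sparse one.

In these cells, diameter is steady only from about 0.17 to 0.5 million cells/ml and declines at higher densities, so number should increase more than proportionally. As proliferation is negligible, the count ratio is the density ratio multiplied by the sparse-to-dense ratio of mean cubed diameters, given equal incorporation and packing. An illustrative 20% fall in diameter gives 4/0.8³, or about eight times as many aggregates.

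I would pilot both densities before booking. I would choose magnification on the dense sample, starting with 20× phase contrast, and choose field number by dividing 50 by the sparse sample's count per field. Two aggregates per field, for example, would require 25 fields.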